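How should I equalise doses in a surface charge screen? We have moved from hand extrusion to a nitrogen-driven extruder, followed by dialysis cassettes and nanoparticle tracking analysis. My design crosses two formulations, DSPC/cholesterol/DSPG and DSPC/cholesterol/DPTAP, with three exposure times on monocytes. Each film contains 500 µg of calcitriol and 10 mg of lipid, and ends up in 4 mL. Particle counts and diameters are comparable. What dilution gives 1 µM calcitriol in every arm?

The usual calculation divides input by volume, gets 300 µM and calls for a 300-fold dilution, but it assumes that the calcitriol stayed in the vesicles. DSPC with cholesterol retains only around 2% after extrusion and dialysis. Your stocks are probably near 6 µM, so that dilution would deliver about 20 nM. Both charges suffer alike, and particle tracking counts a nearly empty vesicle just as it does a loaded one.

Rebuild both arms with DOPC if your question allows a fluid membrane. Expect about 60% retention, or 180 µM, with size and zeta potential largely preserved, so your charge comparison survives.

These percentages have a narrow evidence base, so check them on your equipment. Quantify calcitriol and lipid by reversed-phase chromatography before extrusion and after dialysis. For each, percent recovery is 100 × final concentration / initial concentration, corrected for cassette volume changes. Good lipid recovery with little drug means poor loading. Then dilute each batch from its assayed concentration, and give each arm an empty control matched for lipid.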